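A cell biologist would assume that a cancer line known to grow in soft agar will do so whenever the agar contains full serum. Yet several earlier days in low serum can leave the wells almost empty, for reasons unknown. Cells can go on reflecting a culture that they have already left.

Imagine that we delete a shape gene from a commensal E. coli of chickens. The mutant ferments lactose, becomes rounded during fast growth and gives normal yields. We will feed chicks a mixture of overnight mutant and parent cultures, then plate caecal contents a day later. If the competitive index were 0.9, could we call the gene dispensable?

That conclusion assumes that the test wipes out the preceding culture. Our broth stands where the low serum stood, and the chick where the agar did. Here, however, history may flatter the cells, because some shape mutants look normal in stationary phase. In infant mice, such inocula can hide a large colonization defect. In chicks we should suspect it and check.

So report 0.9 for stationary-phase inocula, and state that exponential cells weren't tested. Then repeat with two arms, both strains stationary in one and both exponential in the other. Inspect their shapes, match viable doses, and use each arm's plated input ratio. Say that the gene matters little in this model only if both indices stay near one.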